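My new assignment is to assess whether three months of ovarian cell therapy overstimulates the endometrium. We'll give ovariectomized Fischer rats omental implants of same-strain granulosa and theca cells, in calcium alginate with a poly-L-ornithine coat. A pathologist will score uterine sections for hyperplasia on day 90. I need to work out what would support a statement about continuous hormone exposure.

Most people would start with terminal histology, but a reassuring endometrium could reflect waning exposure. Some such implants lose estradiol output from around day 40–60 while progesterone, gonadotropin suppression and most cells persist.

Since labs' findings conflict, I'll check ours with weekly estradiol and progesterone through day 90, alongside empty-capsule and intact controls, and examine explants for mineral. If estradiol alone keeps dropping, I'll compare calcium with strontium gelling, which prevents this in coated omental capsules but needs its own uterine safety assessment. I'll claim steady exposure only for groups whose estradiol held.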